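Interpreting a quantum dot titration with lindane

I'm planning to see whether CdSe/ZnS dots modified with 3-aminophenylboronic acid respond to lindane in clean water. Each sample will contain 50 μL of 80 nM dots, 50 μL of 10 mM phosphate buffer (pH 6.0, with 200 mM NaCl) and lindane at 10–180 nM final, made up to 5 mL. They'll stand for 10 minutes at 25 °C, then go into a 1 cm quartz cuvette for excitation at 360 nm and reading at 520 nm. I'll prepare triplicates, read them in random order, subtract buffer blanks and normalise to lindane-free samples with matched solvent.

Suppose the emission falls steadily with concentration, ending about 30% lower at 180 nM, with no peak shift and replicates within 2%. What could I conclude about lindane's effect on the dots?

After the hundredfold dilution, each sample contains 0.8 nM dots, 0.1 mM phosphate and 2 mM NaCl. That is weak buffering, and dot emission can depend on pH, so it is worth asking whether the additions could dim the dots simply by changing the medium. They would have to shift the pH progressively with dose. Lindane is neutral, has no acidic or basic groups, and hydrolyses negligibly in 10 minutes near pH 6. Even at 180 nM, it is over 500 times less concentrated than the phosphate, so it cannot shift the pH appreciably.

An optical explanation is no more plausible. Lindane has essentially no absorbance at 360 or 520 nm, so it cannot screen the excitation or emission. The top concentration is about 52 μg/L, roughly a hundredth of its water solubility, so it will not precipitate and scatter light. Matched solvent accounts for the carrier, the fixed standing time treats all samples alike, and random reading order prevents instrument drift from posing as a dose response. A steady 30% fall is also far beyond the 2% replicate spread.

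At the top concentration, F₀/F is about 1.43. If the Stern–Volmer plot is linear, this gives an apparent constant of roughly 2.4 × 10⁶ M⁻¹. With typical dot lifetimes of tens of nanoseconds, that is much too large for simple collisional quenching and points towards association with the dots, although intensities alone do not identify the interaction. The unchanged peak position gives no sign of a change in core size.

You could conclude that lindane reproducibly quenches these modified dots in a concentration-dependent way over 10–180 nM, lowering emission by about 30% at the top concentration without changing its wavelength. The response can serve as the basis of a calibration curve in clean water under these conditions.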